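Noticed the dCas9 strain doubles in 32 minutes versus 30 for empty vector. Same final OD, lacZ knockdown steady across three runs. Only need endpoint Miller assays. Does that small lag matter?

No, it doesn't matter for endpoint Miller assays. A doubling time of 32 versus 30 minutes is about a 7% difference, which is an ordinary cost of expressing dCas9 and may be within your day-to-day variation. With the same final OD and a steady knockdown across three runs, there is nothing to fix.

Miller units already correct for cell density, so the usual habits are enough:

1. Harvest at a similar OD600, around 0.4 to 0.6 if you assay in exponential phase. From a 1:100 dilution, the dCas9 strain should get there only about ten minutes later. If you sample in stationary phase, keep your current timing.
2. Calculate knockdown against dCas9 with a nontargeting guide, if you have that strain, because it carries the same burden.
3. Start each run from a fresh colony or the glycerol stock, which gives mutants that have lost dCas9 little chance to take over.

I'd only revisit it if the growth gap widens noticeably or the knockdown starts to fade, and restreaking from the freezer would be the first step. Otherwise, carry on with the strain as it is.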